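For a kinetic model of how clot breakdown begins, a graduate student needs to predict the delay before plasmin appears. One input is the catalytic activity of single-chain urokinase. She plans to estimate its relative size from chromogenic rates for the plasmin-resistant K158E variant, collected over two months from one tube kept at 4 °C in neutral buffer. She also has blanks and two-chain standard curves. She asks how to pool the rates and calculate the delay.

A hydrolysis rate adds up every active species in the tube. K158E can accumulate two-chain enzyme in the cold, apparently because urokinase cleaves after residue 158 despite the substitution.

Normalize each blank-corrected rate as f = v/[kcat × E × S/(KM + S)], using total enzyme E, substrate S and the standard's constants. While conversion remains small, f(t) ≈ intrinsic activity + fraction cleaved by storage day t. Averaging retains the second term, which can far exceed the first. The model would then start too fast and predict too short a delay.

The required input is f(0), so she should make fresh protein and measure it immediately. The remainder goes into pH 7.4 phosphate-buffered saline containing 10 mM benzamidine. For every repeat, she should exchange one aliquot into inhibitor-free buffer by size exclusion and read it straight away.

Support for this cleavage is modest and prolonged protection is unverified, so she should pool sessions only if f stays level. If fresh protein matches the blank, she has an upper limit on activity, which gives her model only a lower limit on the delay.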